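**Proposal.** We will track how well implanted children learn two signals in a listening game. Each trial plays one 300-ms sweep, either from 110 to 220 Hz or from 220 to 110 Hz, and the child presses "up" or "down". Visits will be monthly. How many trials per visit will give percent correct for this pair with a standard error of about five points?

**Review.** More trials help only if the score isn't also following some other quantity that differs between cases. A supposed stress dye in tumour spheroids, for instance, gives totals that follow the amount of living tissue. In up/down tasks that quantity is usually overall pitch height: high sounds, even steep falls, draw "up" responses, which ordinarily argues for range-matched odd-one-out trials.

That requires some sweeps to lie higher than others, and all of yours occupy the same octave. The ordinary binomial calculation therefore applies. Run 100 shuffled trials per visit, 50 in each direction, which gives a standard error of at most five points for independent responses, and report percent correct as planned.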